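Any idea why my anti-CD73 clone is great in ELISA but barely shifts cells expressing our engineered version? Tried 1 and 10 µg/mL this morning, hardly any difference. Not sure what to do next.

My best bet is that the clone recognizes an epitope exposed on plate-coated CD73 but hidden on the native protein, although I'd first check that your construct reaches the surface. Little change between 1 and 10 µg/mL makes concentration an unlikely fix.

Stain live cells expressing engineered CD73, wild type or empty vector with both your clone and a validated flow antibody, such as AD2 for human CD73. The pattern should separate the causes:

1. If the control stains both versions and yours stains neither, your epitope is probably inaccessible. Switch clones for flow, after checking your secondary with a working primary of the same species and isotype.
2. If both stain wild type but neither stains your version, suspect poor expression, folding or trafficking. Permeabilized staining and a blot will distinguish absent from retained protein. Check the signal peptide and GPI attachment signal, since a C-terminal fusion can disrupt anchoring or be cleaved off. Tags are safer just after the signal peptide.
3. If only your clone fails, and only on the engineered version, you have probably altered or masked its epitope. Revert changes individually, move the tag or use another clone.

Use about 5 µg/mL for 30 minutes on ice, with a viability dye. Include an isotype control, because many lines make their own CD73, which can shrink the apparent shift over parental cells.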